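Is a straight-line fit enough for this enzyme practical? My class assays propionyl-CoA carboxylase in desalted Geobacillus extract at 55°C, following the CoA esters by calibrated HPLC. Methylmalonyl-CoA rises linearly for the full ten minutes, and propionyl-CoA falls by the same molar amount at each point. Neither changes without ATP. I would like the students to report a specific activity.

Yes, it is. Warm extracts can give falsely low rates when they hydrolyze the product thioester, but then the product curve would flatten and account for less than the substrate consumed. Your two esters balance mole for mole, so there is no appreciable loss to chase.

Have the students plot nanomoles of methylmalonyl-CoA per reaction against minutes, correcting for any dilution during sampling. They should divide the fitted slope by the milligrams of extract protein in the reaction and report nanomoles per minute per milligram at 55°C.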